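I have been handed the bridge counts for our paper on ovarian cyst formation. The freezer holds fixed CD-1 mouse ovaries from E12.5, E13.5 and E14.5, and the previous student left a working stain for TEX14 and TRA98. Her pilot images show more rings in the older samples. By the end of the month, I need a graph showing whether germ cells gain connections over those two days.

Before reusing her stain, I should ask whether it detects bridges equally well at each age. It does not, because TEX14 arrives after bridges form. I expect it on about half at E12.5 and about 90% at E14.5, so my graph could nearly double without any added connections.

I will add RacGAP and a membrane marker, and image at z-steps of 0.5 µm or less. With TEX14 hidden, I will count RacGAP rings or side-on bars joining two germ cells (B), checking each in three dimensions to exclude ordinary midbodies and remnants. I will count germ cells (N) in the same volume. Only then will I reveal TEX14 and count the bridges with partial or complete labeling (T). Accepting only double-positive rings would just reproduce her count.

For each ovary, I will plot 2B/N as connections per cell and T/B as maturity. The expected fractions rest on limited evidence, so I will measure my own at all three ages. If only T/B rises, I will write that the bridges mature.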